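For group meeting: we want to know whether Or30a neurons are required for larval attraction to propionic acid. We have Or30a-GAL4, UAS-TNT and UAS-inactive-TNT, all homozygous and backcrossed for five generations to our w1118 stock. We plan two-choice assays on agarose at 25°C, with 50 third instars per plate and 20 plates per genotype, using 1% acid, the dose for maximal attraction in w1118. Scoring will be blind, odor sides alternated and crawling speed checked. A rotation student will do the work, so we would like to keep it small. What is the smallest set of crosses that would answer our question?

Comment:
We clearly need Or30a-GAL4 crossed to UAS-TNT, and the natural comparison is the same driver crossed to inactive TNT. Because the stocks are homozygous, every larva has the intended genotype without sorting. That pair matches GAL4 dosage and the burden of expressing a foreign protein, so a separate driver-only cross would add little. The question is whether we can stop at two.

Genetic background is not a strong reason to expand. Five backcrosses leave some linked material around each insertion, but most of the genome is shared and we will test heterozygotes. What backcrossing cannot remove is expression from the UAS-TNT insertion without GAL4. The light chain is an enzyme, so a little leak can impair synapses, whereas the same leak from the inactive construct would do nothing. Our speed measurement would catch sluggish larvae, but animals can crawl normally while smelling or steering badly. With only two crosses, we could get exactly the hoped-for result without Or30a neurons being responsible. We don't know that our line leaks, but nothing in that pair would tell us.

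We should also consider the dose. At 1%, other olfactory neurons or acid taste might sustain attraction when Or30a neurons are silenced. Still, this is where we have the most attraction to lose, and it fairly tests requirement at that concentration. A dose series would answer a broader question at several times the student's workload. Twenty plates per genotype, with the plate as the replicate, should reveal a substantial loss, and blinding and alternating sides already handle scoring and position bias.

So we will set three crosses: Or30a-GAL4 by UAS-TNT, Or30a-GAL4 by UAS-inactive-TNT, and w1118 by UAS-TNT, taking the mothers from the UAS stock each time. That makes sixty plates. We will call the neurons required at this dose only if the first group shows less attraction than both controls, and we are fairly sure nothing smaller would justify that claim.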